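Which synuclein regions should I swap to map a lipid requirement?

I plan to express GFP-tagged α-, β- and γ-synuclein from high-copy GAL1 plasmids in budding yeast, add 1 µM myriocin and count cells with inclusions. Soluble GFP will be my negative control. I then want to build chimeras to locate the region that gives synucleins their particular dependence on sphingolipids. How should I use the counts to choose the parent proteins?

Most people would pick whichever synuclein differs most from soluble GFP. But under this treatment, even GFP with a short plasma membrane anchor forms inclusions in most cells, while soluble GFP stays diffuse. Your chimeras could end up mapping nothing more than membrane attachment.

First add GFP carrying the C-terminal Ras2 tail. Express all five proteins at similar levels, with and without myriocin, and count after 6 hours in galactose. If anchored GFP responds like a synuclein, don't call that synuclein's inclusions specific, and don't choose it as a parent on that evidence.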